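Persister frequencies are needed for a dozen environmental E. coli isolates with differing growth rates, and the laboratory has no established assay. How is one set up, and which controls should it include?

I would use a time-kill assay, because persisters are identified by a slow second phase of killing, which a single endpoint cannot distinguish from slow growth.

First measure each isolate's MIC and doubling time in one medium. Dilute overnight cultures at least 1:1,000 and treat at the same density, around OD600 0.2, keeping inoculum age constant because carryover contributes many persisters. Use ciprofloxacin or meropenem at 10 to 20 times each MIC, excluding resistant isolates. Ampicillin also works for isolates that do not degrade it.

Sample at 0, 1, 2, 4, 6, 8 and 24 hours, wash twice in drug-free medium, plate serial dilutions, and count at 24 and 48 hours. Run three independent cultures, with these controls:

- An untreated culture and sterile medium check growth and contamination.
- MG1655 in every run tracks daily variation, ideally alongside a high-persistence hipA7 strain.
- A few untreated cells spiked into a washed sample reveal drug carryover.
- Regrown survivors should give the same MIC and kill curve, excluding heritable change.
- A higher drug concentration should leave a broadly similar plateau.
- With a β-lactam, especially in minimal medium, check one treated sample per isolate by most probable number (replicate dilutions in drug-free treatment medium, scored for growth). Rich agar can miss wall-damaged survivors, possibly more in faster growers, distorting comparisons. If plates fall consistently short, use liquid counts throughout.

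Report the second-phase surviving fraction with its detection limit and the doubling time. If growth rates differ widely, also compare curves in generations of exposure. Pilot the fastest and slowest isolates first to choose sampling times and compare recovery on rich and minimal agar.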